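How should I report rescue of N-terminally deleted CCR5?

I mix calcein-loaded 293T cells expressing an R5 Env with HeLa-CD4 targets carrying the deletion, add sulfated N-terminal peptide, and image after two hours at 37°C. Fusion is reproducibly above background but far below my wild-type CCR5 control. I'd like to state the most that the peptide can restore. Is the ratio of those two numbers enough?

That ratio could be severalfold too low. The deleted receptor apparently takes hours to engage, and your Env probably inactivates first.

Give it a fusion-arrested head start **with peptide present from the moment you mix the cells**. Engagement seems to require bound peptide, so spiking it in near the end loses the benefit.

Find the warmest temperature that blocks fusion for each receptor. It should be near 27°C for the deletion plus peptide and 18°C for wild type, which is too cold for the deletion to engage well. Mix with 200 μM peptide, hold for two hours at the respective temperatures, then give two hours at 37°C without washing.

Take F = fused / (fused + unfused targets touching an effector), and report 100 × [F(deletion with peptide) − F(deletion alone)] / F(wild type), along with receptor densities.

Saturating gp41 inhibitor added just before warming should abolish dye mixing. The timing evidence is narrow, so compare direct and late-peptide wells, and extend the hold to a plateau. Your number will describe capacity rather than physiological efficiency.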